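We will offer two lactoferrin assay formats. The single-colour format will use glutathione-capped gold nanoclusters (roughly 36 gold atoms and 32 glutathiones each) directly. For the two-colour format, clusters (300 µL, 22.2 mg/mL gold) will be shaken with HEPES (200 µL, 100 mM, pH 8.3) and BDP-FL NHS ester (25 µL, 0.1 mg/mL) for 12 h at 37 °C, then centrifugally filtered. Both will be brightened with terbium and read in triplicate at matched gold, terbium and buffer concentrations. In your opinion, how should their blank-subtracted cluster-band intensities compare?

Let's put the amounts on the board first. We have 6.7 mg of gold, or about 34 µmol, which makes roughly 0.94 µmol of clusters carrying 30 µmol of glutathione. The dye is 2.5 µg at about 390 g/mol, or roughly 6.4 nmol. Even with perfect coupling, we label about one cluster in 150 and one glutathione in 5,000.

Could labelling weaken the terbium brightening or quench the clusters? Terbium bridges the glutathione carboxylates, while the NHS ester takes amines, and we would need to modify a sizeable share of the surface to change aggregation. Here more than 99% of clusters carry no dye. Energy transfer would also run mainly from the green dye to the redder clusters, and with so little dye it should add little.

Could the dye's own emission spill into the cluster band? BDP-FL is bright enough to give a useful reference peak at this loading, but its emission is narrow, centred near 510 nm and weak by 600 nm. We might gain a few percent, as a rough estimate, provided we keep the cluster window clear of the dye's shoulder.

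That leaves the handling, since only one batch spends 12 h at 37 °C and pH 8.3 and then goes through a filter. Changing the brightness would take appreciable etching or ligand loss, and these conditions are mild for concentrated, thiolate-protected clusters with no added etchant. Filtration may lose material, but matching the gold on the recovered product corrects for that, and the buffer is matched too.

We should therefore expect essentially equal cluster-band intensities, with a ratio near 1 and any difference probably within roughly 10%. The two-colour format adds a green reference peak while leaving the terbium-brightened cluster signal much as it was.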